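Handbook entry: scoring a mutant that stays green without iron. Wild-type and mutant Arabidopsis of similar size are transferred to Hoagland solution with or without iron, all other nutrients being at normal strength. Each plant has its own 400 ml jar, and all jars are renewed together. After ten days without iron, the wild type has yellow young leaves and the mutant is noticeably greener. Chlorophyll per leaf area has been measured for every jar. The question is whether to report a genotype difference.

1. Check volume per plant and the recipe. Crowding, or diluting both manganese and zinc, can keep iron-starved leaves green, apparently because less of these metals enters through the induced iron-uptake system. Here every plant has 400 ml at normal strength, so neither applies and no repeat is needed.
2. Express chlorophyll relative to each genotype's iron-supplied controls, because baseline greenness may differ.
3. Test the genotype-by-iron interaction as usual, with jars as replicates, because each was treated independently. If the test supports it, report that the mutant develops less chlorosis.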